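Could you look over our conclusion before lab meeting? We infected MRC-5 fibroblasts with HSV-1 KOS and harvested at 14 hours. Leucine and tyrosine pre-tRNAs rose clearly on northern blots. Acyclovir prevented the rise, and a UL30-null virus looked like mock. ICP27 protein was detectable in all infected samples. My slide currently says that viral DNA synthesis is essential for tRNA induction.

Hold that slide until you have tried ICP4-deficient virus, which makes plentiful immediate-early RNA without copying its genome. Acyclovir and UL30 loss both sharply reduce overall viral RNA, whatever ICP27 shows, and that might explain their agreement.

Repeat all arms with the mutant included. Spike equal RNA inputs before removing rRNA, then compare viral reads per million spike-in reads. Induction confirmed by a second assay, with genomes unamplified by qPCR, rules out "essential," though it leaves the mechanism open. A negative supports you only if viral RNA reaches inducing levels.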